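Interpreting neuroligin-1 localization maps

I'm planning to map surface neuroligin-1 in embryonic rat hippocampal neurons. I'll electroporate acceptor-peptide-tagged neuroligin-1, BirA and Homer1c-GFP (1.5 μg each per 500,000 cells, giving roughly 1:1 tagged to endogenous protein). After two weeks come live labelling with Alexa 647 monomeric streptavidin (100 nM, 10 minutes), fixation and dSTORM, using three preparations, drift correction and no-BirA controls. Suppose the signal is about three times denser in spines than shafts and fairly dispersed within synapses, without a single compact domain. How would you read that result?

I first ask whether the labelling could have created this pattern. Monomeric streptavidin cannot crosslink its targets, is small enough to enter the synaptic cleft, and stays outside live cells. Ten minutes allows little internalisation, and the no-BirA control tests nonspecific binding, so I expect a fair picture of the surface pool.

Could extra neuroligin-1 saturate its scaffold and spread out? At 1:1 with endogenous protein, the total is roughly doubled. That might raise the shaft signal somewhat, but hiding a compact domain would require most tagged molecules to be excluded from it. Since tagged and native proteins should compete for the same sites, I would still expect such a domain to stand out.

I also consider whether imaging could blur one away. With drift corrected, dSTORM should resolve roughly 20 to 40 nm, well below the few hundred nanometres of a postsynaptic density. Repeated blinking tends to create apparent clusters, so it is an unlikely explanation for dispersion, though it would make me cautious about tiny puncta or absolute molecule counts.

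I would read the result at face value. Surface neuroligin-1 is about threefold enriched in spines by localisation density, and it is spread fairly broadly across Homer1c-marked synapses without one dominant domain. That fits retention at many neurexin and scaffold binding sites alongside an extrasynaptic pool. It leaves room for small or transient clusters, and these fixed maps do not measure mobility.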